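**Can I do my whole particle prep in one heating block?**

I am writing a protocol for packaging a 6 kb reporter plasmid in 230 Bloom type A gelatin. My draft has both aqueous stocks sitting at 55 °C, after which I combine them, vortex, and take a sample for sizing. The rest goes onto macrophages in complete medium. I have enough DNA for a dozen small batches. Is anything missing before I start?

**Best answer**

Your stocks are still at 55 °C when they meet. That is convenient, but expect it to cost you uniformity and more than double the diameter. One block will do if you change its setting.

**Dissolve at 55 °C.** Use purified water around pH 6 and leave out salt.

**Assemble at 37 °C.** Wait for the liquids themselves to get there. Transfer one volume of 100 µg/mL DNA into one volume of gelatin and vortex flat out for 60 seconds. Whether 37 °C really beats 23 °C is less certain, so spend two batches checking.

Use most of the others on gelatin stocks spanning 2–10 mg/mL. You want 150–200 nm, a polydispersity index close to 0.2, and a zeta potential just off zero. Never average two successful concentrations, because the midpoint may be neutral and form micron-sized clumps.

**Stabilize with heat and ice.** Move the formed particles through 30 minutes at 55 °C and 5 minutes at 0 °C four times. This replaces crosslinkers that might attach to your plasmid. You may still lose over half within four hours in medium, so check survival by nanoparticle tracking.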